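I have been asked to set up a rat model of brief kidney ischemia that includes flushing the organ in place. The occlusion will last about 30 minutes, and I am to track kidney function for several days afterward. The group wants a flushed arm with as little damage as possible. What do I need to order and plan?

Each creatinine or urea value will reflect the ischemia, the vessel work and whatever fluid I run through. Cold saline is tempting, but that flush leaves worse, longer-lasting injury than clamping alone, perhaps partly through the extra surgery. Histidine-tryptophan-ketoglutarate (HTK) solution does less harm than saline, though I can't assume it beats no flush. Results differ between labs, so I need to check this in my own hands. I will order HTK, use it at 4 °C, and compare it with unflushed rats given the same incision and repair.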